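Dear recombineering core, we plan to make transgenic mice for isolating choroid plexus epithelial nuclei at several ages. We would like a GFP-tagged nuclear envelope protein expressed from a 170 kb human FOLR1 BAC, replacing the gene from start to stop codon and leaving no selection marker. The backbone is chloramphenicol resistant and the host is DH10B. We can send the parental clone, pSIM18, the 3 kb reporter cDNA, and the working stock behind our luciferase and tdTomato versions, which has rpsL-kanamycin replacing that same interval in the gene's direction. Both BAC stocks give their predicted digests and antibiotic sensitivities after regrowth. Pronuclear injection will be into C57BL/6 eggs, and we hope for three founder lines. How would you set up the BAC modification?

Your finished BAC needs the reporter in place of the FOLR1 coding interval, with no marker left. From the parental clone, that takes two rounds, one to insert a counterselectable cassette and another to replace it. Your working stock has already completed the first round at exactly the right boundaries.

Is there a reason to distrust it? A mutated rpsL would ruin counterselection, and a rearranged BAC would carry its defect into the mice, but the sensitivities and digests argue against both. Cassette orientation is irrelevant once it is removed. DH10B supplies the necessary streptomycin-resistant background, and the hygromycin marker on pSIM18 conflicts with nothing.

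Next consider homology length. Fifty bases can work, but a 3 kb replacement is inefficient, and streptomycin also rewards any cell that simply loses rpsL function. A few hundred bases should improve your share of true recombinants, while several kilobases would add little except human repeats.

Heat induction has a similar limit. A few minutes gives little Red protein, whereas prolonged induction harms cells and encourages deletions, so the customary fifteen minutes is sensible. Recovery deserves more generosity. Correct recombinants still contain sensitive ribosomes and possibly an unmodified BAC copy, so plating within an hour could kill them. Overnight growth would mostly multiply siblings and escape mutants.

I would therefore put pSIM18 into the existing rpsL-kanamycin stock and grow it at 30°C with chloramphenicol, kanamycin and hygromycin. Induce at 42°C for fifteen minutes, then electroporate the purified reporter, including its start and stop codons, flanked by roughly 300 bp arms matching the sequence immediately outside the cassette. Recover for four hours without kanamycin, plate on chloramphenicol and streptomycin, and finally cure pSIM18 at 37°C. Make two checks before injection: amplify and sequence across the whole insert and both junctions, and compare the final BAC digest with its prediction. I am confident this single round will deliver the construct, although expression in each founder line remains less predictable.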